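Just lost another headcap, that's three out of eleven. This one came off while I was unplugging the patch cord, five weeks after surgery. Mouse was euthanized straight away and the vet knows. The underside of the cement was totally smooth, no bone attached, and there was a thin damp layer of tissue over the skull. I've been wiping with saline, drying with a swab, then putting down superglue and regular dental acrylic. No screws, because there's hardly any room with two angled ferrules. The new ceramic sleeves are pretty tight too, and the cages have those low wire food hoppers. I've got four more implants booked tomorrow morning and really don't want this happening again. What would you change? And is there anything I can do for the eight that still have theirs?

Your skull prep is the likeliest problem. Smooth cement over damp tissue suggests periosteum was left behind or regrew, and the tight sleeve finished off a weak bond.

Tomorrow, scrape off all the exposed periosteum, swab briefly with 3% hydrogen peroxide, rinse, and stop any bleeding. Crosshatch the bone with a scalpel and let it dry completely matte. Seal the skin edges with Vetbond, then cover the bone and ferrule bases with C&B Metabond, following its etching instructions. Let it set before adding acrylic, keeping both off skin and muscle.

Try borrowing Metabond today, or use OptiBond with light-cured composite. If you can't get either, add one or two screws away from the ferrules, perhaps over the interparietal bone. Failing that, I'd postpone.

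For the other eight, replace the low hoppers with floor feeding and switch to looser sleeves. Unplug by holding the implanted ferrule with padded forceps and easing the sleeve off along its axis, so the skull takes no pull. Working new sleeves on a spare ferrule first lets you reject the tightest.

Check daily for gaps, discharge or rocking. Stop tethering any mouse with those signs and have the vet see it that day. Extra acrylic won't restore the bond underneath and can trap infection. Since all eight had the same prep, run their essential experiments first.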